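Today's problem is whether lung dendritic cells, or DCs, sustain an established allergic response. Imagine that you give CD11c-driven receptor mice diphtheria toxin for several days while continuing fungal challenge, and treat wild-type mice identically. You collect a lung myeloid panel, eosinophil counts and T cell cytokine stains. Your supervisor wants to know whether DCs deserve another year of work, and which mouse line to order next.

Before you order anything, establish which cells you removed. Suppose the allergy eases but MHCII+CD11c+ and CD11b+ counts stay level. You might conclude that DCs were untouched and look elsewhere. Yet CD64+ inflammatory DCs can expand beyond control numbers and make up for every missing conventional DC in those totals.

So open up the gates. Exclude macrophages by a combination of markers, keeping CD64+ DCs. Count XCR1+ cDC1s, CD26-high Mgl2+ cDC2s and CD26-low CD64+ inflammatory DCs per lung. For each, divide the transgenic mean by the wild-type mean and subtract from one. Clearly positive values for the first two mean depletion worked. A negative value for the third means expansion. Compare the numbers gained and lost yourselves, because this offset has been established in only one strain and setting.

Now you can choose. If conventional subsets and allergy both declined, test Mgl2+ cDC2s with Mgl2-DTR mice and cDC1s with Batf3-deficient mice, examining draining nodes too. You need those narrower tools because CD11c targeting also removes alveolar macrophages and plasmacytoid DCs.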